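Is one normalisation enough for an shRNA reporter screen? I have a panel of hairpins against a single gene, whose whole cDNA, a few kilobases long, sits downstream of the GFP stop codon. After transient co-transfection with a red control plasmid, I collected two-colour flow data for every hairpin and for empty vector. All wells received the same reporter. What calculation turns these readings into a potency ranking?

The calculation is percent knockdown = 100 × [1 − (G/G₀)/(R/R₀)]. G and R are the percentages of green and red cells, each multiplied by those cells' geometric mean intensity. Zero subscripts denote empty vector.

However, sharing a reporter does not guarantee a fair contest. Kilobase inserts can make effective hairpins seem ordinary, particularly those binding far from GFP. Red normalisation cannot remove this bias, and the distance trend is too scattered to correct numerically.

Repeat the screen with separate reporters, each carrying roughly 400–650 bp of native, sense-strand target immediately behind the stop codon. Overlap them where you can, and match every hairpin to the fragment containing its site. Because baseline brightness varies, each construct needs its own empty-vector and non-targeting wells. Read at 48 hours, favouring knockdown beyond about 75% with little change in red.

Discard nothing on your present data alone. This effect has not been widely tested, so plot knockdown against distance from the junction yourself, and verify the winners on the native transcript.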